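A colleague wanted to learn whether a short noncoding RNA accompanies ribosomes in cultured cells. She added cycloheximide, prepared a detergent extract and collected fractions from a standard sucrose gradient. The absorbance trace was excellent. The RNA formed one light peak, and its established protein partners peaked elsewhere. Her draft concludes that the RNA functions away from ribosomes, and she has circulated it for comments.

The conclusion is premature. The trace shows that ribosomes stayed intact, but the RNA's separation from its partners suggests that weaker contacts broke during preparation.

The most useful revision is a formaldehyde series that reaches well past the mild doses common in polysome work, since those can also lose the RNA. She should treat cells with 0, 0.5, 1 and 2%, and one stronger dose, for 10 minutes at room temperature. After a glycine quench and cold wash, she should combine detergent with five 10-second microtip pulses on ice. Strongly fixed cells need this sonication, and their polysomes remain detectable afterwards. Each fraction then needs proteinase K digestion and heating to release RNA.

She should judge the series by retention, defined as target in 40S and heavier fractions over total target. The right dose is where retention flattens, or the highest before lysis becomes inefficient. About 2% is a provisional expectation that her own series must test. Broadening alone is no reason to use less.

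A claim of association would also require partners tracking the RNA, eIF3 remaining mainly at 40S, and confirmation without fixative.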